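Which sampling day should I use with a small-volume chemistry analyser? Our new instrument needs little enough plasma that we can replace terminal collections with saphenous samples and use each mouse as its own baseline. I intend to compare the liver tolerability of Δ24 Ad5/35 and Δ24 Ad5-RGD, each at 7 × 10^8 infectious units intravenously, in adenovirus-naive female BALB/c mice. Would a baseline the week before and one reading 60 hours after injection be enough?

You need two readings after injection. Under your conditions, both vectors raise liver enzymes at 12 hours, and the rise can be over by 60. Subtracting a normal baseline from a recovered value gives roughly zero on any analyser. The early injury presumably owes something to capsids destroying Kupffer cells, the macrophages of the liver.

Here is how I would run it.

1. Add a vehicle group and bleed it on the same schedule, since a baseline does not control for injection and handling.

2. Set humane endpoints, and confirm that all the draws together fit your approved blood volume. If they do not, drop the baseline first.

3. Note each stock's physical particle dose. Matching infectious units can still deliver different amounts of capsid.

4. Observe the animals 10–30 minutes after dosing for transient lethargy, prostration or bluish extremities, and follow them through 72 hours.

5. Bleed every group at about 12 hours and again at 60. Keep that second sample, because some other vectors injure C57BL/6 or NSG livers at two to three days, occasionally severely.

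6. Compare each vector with vehicle at each time. ALT, AST and LDH make a serviceable panel, and ALT by itself may not distinguish the vectors early. Normal LDH does not rule out Kupffer cell death. If you need to assess that, one option is liver flow cytometry in separate mice at 12 hours.

7. Start with a handful of animals, as different labs get different late results and you need the pattern for your own stocks. If the 60-hour values are high, reduce the dose or add histology and more frequent checks.

If that first run shows only an early rise, rank the two vectors on the 12-hour values and retain the 60-hour draw as your safety check.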